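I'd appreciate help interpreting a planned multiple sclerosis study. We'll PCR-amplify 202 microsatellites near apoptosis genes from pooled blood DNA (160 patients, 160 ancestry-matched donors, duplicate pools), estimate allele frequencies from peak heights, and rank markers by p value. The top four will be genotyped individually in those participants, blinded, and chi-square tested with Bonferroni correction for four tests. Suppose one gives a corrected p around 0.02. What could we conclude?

I start by asking what the individual genotyping adds. Pooled peak heights are distorted by stutter, preferential amplification and unequal DNA contributions, so genotyping will show whether a difference really exists between these two groups. But if these 160 patients happen to differ from these 160 donors by chance, that difference is in their DNA, and accurate, blinded genotyping will reproduce it. Duplicate pools share it too.

That makes me question the correction for four tests. Those four markers were chosen from 202 because they looked most different in these very people. How much does that matter? A corrected p of 0.02 corresponds to a raw p of about 0.005. With no true associations, I would expect 202 × 0.005, or about one marker, to reach that level. Treating the markers as independent, the chance of at least one is roughly 64%.

Could noisy pooling rescue the analysis by making the selection effectively random? It would lower that probability, since some chance extremes would miss the top four. However, the correction for four would be adequate only if the screen were nearly uninformative. Any useful screen will enrich for chance differences along with real ones. Correlation between nearby markers won't help enough either, because the 202 would have to behave like about ten independent tests for this result to reach significance.

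I would conclude that the marker is a candidate for follow-up, with no convincing evidence yet of association with multiple sclerosis. The result is about what chance alone would produce. A study-wide Bonferroni threshold is about 0.00025, or lower if alleles are tested separately, and this marker's adjusted p would be about 1. Its effect size will probably be inflated by selection as well. I would genotype the four markers in independent patients and controls, specifying the alleles and directions beforehand and powering for smaller effects. Correction for four tests would then be valid.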